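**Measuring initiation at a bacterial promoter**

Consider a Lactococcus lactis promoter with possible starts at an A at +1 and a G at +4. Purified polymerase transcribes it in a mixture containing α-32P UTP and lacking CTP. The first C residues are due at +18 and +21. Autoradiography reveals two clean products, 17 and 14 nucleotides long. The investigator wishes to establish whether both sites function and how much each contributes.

Assigning one band to each start assumes a perfect stop. Yet trace CTP or misincorporation can carry a +4 transcript onward to the second stop, yielding 21 − 4 = 17 nucleotides. Any amount of the supposed +1 band, including all of it, could arise this way.

The 5′ end distinguishes these origins. Repeat the reaction separately with γ-32P GTP and γ-32P ATP, omitting phosphatase treatment. Include inactive polymerase to reveal kinase labeling and a complete reaction to help recognize abortive products. GTP label in the 17-mer demonstrates read-through. ATP label there supports +1 initiation without showing that the band is pure, and its absence may merely reflect tracer dilution.

To quantify the sites, obtain r, the 17-mer/14-mer ratio in the γ-GTP lane. Under identical conditions with body labeling, measure the 17-mer signal L and the 14-mer signal per labeled phosphate, S. Then calculate:

U = (L − rSn)/m

Upstream share = U/[U + S(1 + r)]

The read-through and upstream RNAs contain n and m labeled phosphates, respectively. The calculation requires comparable turnover and negligible passage beyond +21.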